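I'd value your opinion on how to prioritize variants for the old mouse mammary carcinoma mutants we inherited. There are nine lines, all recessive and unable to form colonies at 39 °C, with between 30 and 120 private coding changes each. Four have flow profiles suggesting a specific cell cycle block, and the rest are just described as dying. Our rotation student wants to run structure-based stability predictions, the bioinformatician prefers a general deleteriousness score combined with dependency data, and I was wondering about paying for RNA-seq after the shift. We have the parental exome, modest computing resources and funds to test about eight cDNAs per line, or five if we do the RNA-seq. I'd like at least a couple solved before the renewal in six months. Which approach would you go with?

I'd use your bioinformatician's deleteriousness score without filtering on dependency, use stability predictions as a tiebreaker, and keep all eight cDNAs. Many ts mutants carry a heat-labile essential protein, but a line can also have lost a gene needed only when warm. Dependency data, usually collected at 37 °C, would bury those genes. How often this happens is unclear, so cover both classes. RNA-seq after the shift tends to show downstream arrest and stress responses, which rarely identify the gene.

Start with variants that are homozygous, hemizygous or accompanied by a second hit, since the mutants are recessive. Check allele fractions and copy number, but only demote heterozygous calls, because the other allele may be silent. For heat-labile candidates, favor conserved residues in genes whose human orthologs are common essentials in DepMap. Keep the deleteriousness cutoff loose, as these proteins still work at the permissive temperature. Your student can examine the top 15 or so in AlphaFold models, looking for buried hydrophobic residues and moderate destabilization in confidently modeled regions. For the second class, keep nonsense, frameshift, canonical splice and damaging missense variants regardless of essentiality.

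Put the four cell cycle lines first, because matching gene function to the arrest point gives you an independent filter for either class. Stain DNA, tubulin and actin after a day at each temperature to see which stage fails. Compare their candidates with known yeast and rodent ts mutants, and look for genes hit independently in more than one line.

Spend two or three weeks ranking and confirming variants while checking reversion rates and transfection efficiency. Then test four wild-type cDNAs per line, taking the best phenotype matches from both classes, selecting stable pools at the permissive temperature and scoring colonies at 39 °C against empty vector. True rescue should give many colonies, well above the revertant background. That leaves time for a second round by month four, borrowing from the other five lines' budget if necessary. Confirm hits by showing that the mutant cDNA rescues less well or, better, by correcting the endogenous allele, since overexpressed ts protein can also rescue. For a suspected null, knock out the gene in the parent at the permissive temperature, then test at 39 °C.

I'd pay for RNA-seq only if a line has no credible candidate, to look for missplicing or a silent allele. If good candidates all fail, complementation with a cDNA library is the better fallback, since growth at 39 °C does the selecting for you.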